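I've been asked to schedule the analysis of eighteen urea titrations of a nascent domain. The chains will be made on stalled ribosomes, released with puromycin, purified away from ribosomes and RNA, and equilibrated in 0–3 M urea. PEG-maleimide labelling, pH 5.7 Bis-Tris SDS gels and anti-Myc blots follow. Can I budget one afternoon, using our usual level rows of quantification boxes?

Level boxes assume that samples with different pasts migrate alike, and a denaturing gel doesn't always ensure that for a conjugate. With stalled complexes I would hesitate, because peptidyl-tRNA can run lower after intermediate urea concentrations. It can then escape its box, or pass for a cleaved or unfolded species.

Nobody knows the mechanism, but the shift requires attached tRNA, which is why RNase A digestion levels the bands. My chains will have lost their tRNA before they ever meet urea, so the shift isn't expected in any lane.

I'll book the afternoon and use the standard layout, with one row of boxes for labelled chain and one for unlabelled. For each lane, I'll divide the labelled signal by the sum of the two, and fit the curves as usual.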